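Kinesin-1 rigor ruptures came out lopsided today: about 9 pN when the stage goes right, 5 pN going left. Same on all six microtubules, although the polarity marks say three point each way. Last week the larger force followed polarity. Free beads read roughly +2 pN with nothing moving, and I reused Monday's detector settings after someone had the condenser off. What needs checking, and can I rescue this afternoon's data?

Your detector zero has most likely shifted with the condenser, since 7 pN plus or minus a 2 pN offset gives 9 and 5. However, an offset alone wouldn't erase the polarity dependence, so check that too.

1. Before adjusting anything, record several free beads at today's height, power and settings. Take baselines and power spectra, then scan a stuck bead through the trap both ways. This is your rescue calibration.
2. Check the condenser oil, height and centring, recentre the detector and recalibrate. Equal drag in both directions should give equal and opposite forces. If it doesn't, look for beam clipping.
3. Compare the two polarity groups within each stage direction, which cancels the offset. If they still match, test the marks with motile kinesin in ATP, and use motor-free beads to check for nonspecific sticking.

The data are probably recoverable if the offset was steady and the signal stayed linear. Measure each rupture from the unbound baseline just after it, apply the rescue calibration, and regroup by polarity. If last week's asymmetry returns, keep the data and confirm it on one microtubule of each orientation after realigning. If both directions remain near 7 pN, or the signal saturated, repeat the experiment with freshly marked microtubules.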